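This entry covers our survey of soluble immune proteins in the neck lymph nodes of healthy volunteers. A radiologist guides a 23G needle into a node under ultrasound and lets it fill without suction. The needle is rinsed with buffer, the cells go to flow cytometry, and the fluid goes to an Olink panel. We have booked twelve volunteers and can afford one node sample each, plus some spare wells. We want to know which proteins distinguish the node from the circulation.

1. Make two passes into the same node, each with a fresh 23G needle. Flush each needle four times with 1 mL of ice-cold PBS, using a separate tube for every flush, because their protein contents differ.

2. Spin at 400 g for five minutes. Freeze the supernatants individually at −80°C and pool only the cells. Later flushes are weaker and would dilute the signal.

3. **Send the first flush of the second pass for assay.** The first pass seems preferable because the node is undisturbed, but it tends to yield less protein and much less consistent profiles between donors. A needle holds only microliters, so flushing dilutes its contents roughly a hundredfold, and poor recovery pushes proteins below detection.

4. Record redness, but never reject a tube for color alone. Color cannot tell you how much of the protein came from blood.

5. Fill an identical needle with the volunteer's finger-prick blood, flush with 1 mL of PBS, and process identically. This shows what blood contributes at the same dilution. Cover a subset of volunteers if wells are short. Serum diluted 1:100 is an additional comparator.

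6. With one detection rule throughout, count the proteins found in each aspirate but not its control. Expect a sizable minority of a broad panel, with many differing between people.

7. Check the cells. Scarce monocytes, MAIT cells, and Vδ2 T cells alongside enriched follicular helper T cells argue against substantial blood carryover.

8. If possible, pilot both first flushes, comparing the count from step 6, overall abundance, and correlation between donors. Evidence for the second pass is thin and limited to healthy cervical nodes. Recheck with suction, other gauges, other sites, or disease. Further passes are untested.

9. Describe hits as apparently enriched in the aspirate, since they may arrive in lymph or leak from damaged cells. Assigning them to a drained organ requires a comparison node from another region.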